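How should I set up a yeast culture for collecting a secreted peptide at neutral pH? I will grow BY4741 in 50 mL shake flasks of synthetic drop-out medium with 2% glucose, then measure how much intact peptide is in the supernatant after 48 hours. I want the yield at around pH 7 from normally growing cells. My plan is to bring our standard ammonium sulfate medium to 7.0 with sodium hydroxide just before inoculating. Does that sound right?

Setting the starting pH will not keep it there. Yeast drives ordinary ammonium medium down to roughly 3.5 in two days, so your peptide would be sitting in acid. Change the nitrogen supply and buffer it lightly.

Per liter, dissolve 2.5 g ammonium sulfate, 2.5 g urea, 20 g glucose, your drop-out mix and 1.7 g of yeast nitrogen base that contains neither amino acids nor ammonium sulfate. Include 16.5 mL of 1 M Na₂HPO₄ and 1.8 mL of 1 M citric acid, which gives one-tenth-strength citrate-phosphate. Trim to 7.0 with either stock. Pass it through a sterile filter, because autoclaving breaks down urea.

Resist doubling the buffer, as about 35 mM is already enough to produce a long lag at this pH. Going over entirely to unbuffered urea also gives a long lag, along with slower growth. Tris is no shortcut, since even 100 mM lets the mixture slip to nearly pH 5.

With the recipe above, expect normal growth and a finish no lower than about 6.5. Use it, and report the harvest pH beside your peptide yield.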